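A detector that recognises one version of its target may report other versions as missing.

Antithrombin is used to detect 3-O-sulfate groups on the cell-surface sugar heparan sulfate, but it binds only certain arrangements. Deleting one sulfating enzyme can therefore abolish binding while leaving most of those groups in place.

Similarly, a database search can overlook the gene *ail* in *Yersinia enterocolitica* genomes that carry it, while finding it in a related species. The stored reference is probably too different to give a match.

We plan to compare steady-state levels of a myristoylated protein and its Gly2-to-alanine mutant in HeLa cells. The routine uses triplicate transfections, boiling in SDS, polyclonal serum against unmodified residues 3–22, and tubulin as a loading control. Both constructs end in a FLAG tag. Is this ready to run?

One probe must count two chemical forms equally, and any preference will look like a difference in amount.

| Detector | Seen | Liable to be missed |
|---|---|---|
| Antithrombin | Certain motifs | Other sulfated motifs |
| Database | A relative's gene | This species' gene |
| Serum | Mutant | Myristoylated wild type |

The mutation could thus falsely appear to raise protein levels.

**What to learn:** myristoylation can nearly eliminate detection by an N-terminal peptide serum, even on denatured protein with Gly2 outside the immunogen. This rests on a single serum, so test yours first. Confirm modification with tritiated myristate, blot dilutions of both constructs, and divide serum signal by FLAG signal within the linear range. Unless the two ratios match, quantify with FLAG.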